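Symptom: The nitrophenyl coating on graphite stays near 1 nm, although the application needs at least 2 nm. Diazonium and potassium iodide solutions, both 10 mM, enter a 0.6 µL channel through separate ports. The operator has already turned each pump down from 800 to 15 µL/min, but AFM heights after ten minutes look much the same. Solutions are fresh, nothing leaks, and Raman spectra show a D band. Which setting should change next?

Likely cause: The adjustment probably jumped over the best flow. Radical generation also releases iodine, which captures aryl radicals extremely quickly. When capture dominates, radical concentration is roughly production rate/(k[I₂]), with k around 10¹⁰ M⁻¹ s⁻¹. Lingering liquid collects iodine, so a further slowdown is unlikely to help.

Remedy: Try the range you skipped. Residence time is volume over total flow, so the two settings correspond to about 0.02 and 1.2 seconds. Aim first for 0.2 seconds, which means 90 µL/min per pump. Run 45, 90 and 180 µL/min for ten minutes apiece. At a fixed location, scratch down to graphite and measure the step by AFM. Adopt the flow giving the tallest step, then extend the exposure, allowing an hour or more if necessary. Do not rank samples by Raman D/G, which reflects bonds to graphite and misses the upper layers.

Confirmation: The iodine explanation is inferred from kinetics and modeling, with little slow-flow data. Profile your film from inlet to outlet. A rise followed by a decline supports it.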